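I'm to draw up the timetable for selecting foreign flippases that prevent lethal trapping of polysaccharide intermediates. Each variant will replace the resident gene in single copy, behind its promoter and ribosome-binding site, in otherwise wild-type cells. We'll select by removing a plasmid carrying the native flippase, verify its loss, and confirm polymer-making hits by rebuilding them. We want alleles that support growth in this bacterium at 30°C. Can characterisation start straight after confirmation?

A live-or-die test can hide a large deficit if staying alive takes little activity. That matters when selection is easier than eventual use. Flippases chosen with an inducible initiating enzyme often fail at native expression, perhaps because they were barely adequate, and nearly normal polymer in the selection strain is no guarantee.

But these cells are otherwise wild type, so initiation is already under native control. The variants sit at normal dosage, and no helper remains. Even a weak survivor will have carried the very load that I'm asking about.

I needn't reserve time for a second background. I'll schedule selection, the polymer check and rebuilding, with characterisation directly afterwards.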